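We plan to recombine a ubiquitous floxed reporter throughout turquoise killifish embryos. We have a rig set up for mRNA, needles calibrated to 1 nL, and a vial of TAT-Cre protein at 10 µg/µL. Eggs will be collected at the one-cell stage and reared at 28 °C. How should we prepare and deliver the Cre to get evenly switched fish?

You will be supplying a finished enzyme in a setting built around templates. A template yields protein many times over, while an enzyme dose only runs down, so familiar amounts can mislead. This is probably why TAT-Cre fails in zebrafish at an mRNA-like 100 pg. I suspect that your killifish would also stay unswitched, making a good vial look inactive.

Think in nanograms. In zebrafish, about 1 ng leaves two thirds of carriers healthy and fully converted, 0.5 ng gives mostly mosaics, and 10 ng is toxic. Since killifish may differ, dilute your stock twentyfold, tenfold, fivefold and twofold in ultrapure water on ice. Inject 1 nL into the cell itself to compare 0.5, 1, 2 and 5 ng, alongside mock-injected and uninjected siblings. Keep the dose that gives the most healthy embryos with even new colour and none of the old.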